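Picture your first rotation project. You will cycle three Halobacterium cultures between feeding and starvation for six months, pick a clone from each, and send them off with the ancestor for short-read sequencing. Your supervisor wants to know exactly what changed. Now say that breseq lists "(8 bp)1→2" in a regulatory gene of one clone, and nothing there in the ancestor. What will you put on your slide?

You will be tempted to write "eight extra bases." But in Halobacterium, that call can be a whole insertion sequence, a kilobase or more. Many elements duplicate their landing site, and breseq can show you just the duplication. Slippage makes real short repeats too, so you have to look. Whenever you see about 8–11 bases going from one copy to two, run PCR from the flanks, compare the band with the reference length, and Sanger-sequence it. Write "probable insertion" on that slide, and order the two primers.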